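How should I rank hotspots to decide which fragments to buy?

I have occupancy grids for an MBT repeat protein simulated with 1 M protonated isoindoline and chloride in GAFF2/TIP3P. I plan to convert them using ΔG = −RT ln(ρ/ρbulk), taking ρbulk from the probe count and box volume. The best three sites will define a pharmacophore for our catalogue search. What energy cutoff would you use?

No cutoff will help until you know that your bulk reference is valid. Your formula assumes evenly mixed probes, but this cation can form π-stacks despite its charge. Clusters drain the free solution, and one resting against the protein can resemble a hotspot, so you could buy fragments for the wrong site.

Check your existing trajectories for long-lived clusters and a pronounced 3.5–6 Å peak in the ring-centre pair distribution. If both appear, regenerate the grids as follows.

1. Hold an uncharged dummy site in the middle of each aromatic ring.
2. Set the dummy–dummy Lennard-Jones parameters to ε = 0.0001 kcal/mol and Rmin = 12 Å, which means Rmin/2 = 6 Å.
3. Set all other dummy pair terms to zero.
4. Simulate again, keeping frames only after the stacking peak disappears and the distribution flattens near one.

Then measure ρbulk far from the protein and favour sites that rank well across replicas. This recipe has not been widely validated, and it suppresses simultaneous occupancy of adjacent subsites, so check your pharmacophore against known binders before ordering.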